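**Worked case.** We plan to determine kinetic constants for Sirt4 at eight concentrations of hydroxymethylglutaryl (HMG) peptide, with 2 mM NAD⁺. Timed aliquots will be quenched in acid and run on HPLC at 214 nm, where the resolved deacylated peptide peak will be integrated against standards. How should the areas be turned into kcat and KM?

Many compounds absorb at this wavelength, and a signal with several sources overstates any one of them. Tumour size, for instance, can exaggerate the cancer surviving treatment, probably because fluid and dead tissue add bulk.

This reaction does have a side process. HMG peptide, unlike acetyl peptide, stimulates NAD⁺ hydrolysis without deacylation, so nicotinamide overstates product about 2.5-fold even after a no-peptide blank.

To mislead, however, hydrolysis must contribute to the measured signal, and it adds nothing to a resolved peak of deacylated peptide. Convert the areas to concentrations, take initial slopes, and fit the Michaelis–Menten equation. Divide Vmax by enzyme concentration for kcat, and apply no correction.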